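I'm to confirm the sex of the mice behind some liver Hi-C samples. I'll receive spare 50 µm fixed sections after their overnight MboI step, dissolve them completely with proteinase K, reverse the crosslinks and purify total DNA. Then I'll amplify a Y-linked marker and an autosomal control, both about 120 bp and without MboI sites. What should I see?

Fixation might be expected to spoil PCR, but the crosslinks will be reversed and the targets are short. More interesting is the reagent applied to bulky material, since anything it fails to reach can be scored as missing. Peptide released by bacteria can nearly vanish from an assay that way, probably sheltered from acid extraction inside vesicles. MboI does digest liver poorly above about 10 µm, perhaps through limited entry, so these sections would give weak contact maps.

For that to mislead me, though, my signal would have to depend on cutting. It doesn't. Dissolving the sections releases DNA from cut and uncut nuclei alike, and both templates stay whole either way.

I expect both bands from males and only the autosomal band from females. I'll use the sections as supplied, run the usual male, female and no-template controls, and score the gel normally.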